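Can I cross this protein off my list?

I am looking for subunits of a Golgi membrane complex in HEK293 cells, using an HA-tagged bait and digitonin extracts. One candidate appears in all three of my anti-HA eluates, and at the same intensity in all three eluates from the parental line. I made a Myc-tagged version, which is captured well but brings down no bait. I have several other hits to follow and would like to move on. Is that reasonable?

Yes, set it aside and work on the other hits.

You would need more care if the bait had recovered this protein specifically and only the return experiment had failed. Membrane complex subunits can behave that way, so the failure would not count against it. You would then let co-migration on a native gel lead the decision, comparing with untagged cells because HA antibodies can give a large band of their own. If the candidate's band were missing, you would try less detergent before retagging or rejecting it, in case it had been stripped off. Labs have had mixed results with all this, so verify it on your own complex if such a hit turns up.

Your candidate, though, is just as abundant in eluates from parental cells, which contain no tagged bait. Its recovery is explained by sticking to the beads or antibody, and you have no specific interaction in either direction. Record it as background in this experiment, and rank the remaining proteins by their enrichment over the parental control.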